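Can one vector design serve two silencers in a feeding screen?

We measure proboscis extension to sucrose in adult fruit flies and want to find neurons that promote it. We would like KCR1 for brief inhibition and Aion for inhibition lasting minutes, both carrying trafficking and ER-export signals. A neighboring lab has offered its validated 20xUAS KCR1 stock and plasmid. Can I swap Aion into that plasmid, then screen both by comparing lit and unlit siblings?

Take the KCR1 stock, but build Aion in a 5xUAS backbone such as pUAST-attB. The same signals and copy number need not suit both proteins. KCR1 can silence at 20xUAS while sparing unlit behavior, and it is untested at 5xUAS. Enhanced Aion can disturb behavior at 20xUAS without activation, whereas 5xUAS can provide enough inhibition. That is known only for one larval cell type, so treat it as a starting point for feeding circuits.

Your sibling comparison also needs more controls. Flies that already extend poorly may extend even less in light, giving you a hit whose importance you underestimate.

For both opsins, first test retinal-fed, driver-plus-opsin flies without activating light alongside driver-only and effector-only flies. If extension is abnormal, check illumination, especially the microscope lamp used for mounting. Aion accumulates the effect of dim light over minutes, so close it with 595 nm light and retest. Reduce expression if the abnormality survives those precautions. Raise copy number only if inhibition stays weak despite sufficient retinal and light, keeping the landing site fixed and checking the baseline again.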